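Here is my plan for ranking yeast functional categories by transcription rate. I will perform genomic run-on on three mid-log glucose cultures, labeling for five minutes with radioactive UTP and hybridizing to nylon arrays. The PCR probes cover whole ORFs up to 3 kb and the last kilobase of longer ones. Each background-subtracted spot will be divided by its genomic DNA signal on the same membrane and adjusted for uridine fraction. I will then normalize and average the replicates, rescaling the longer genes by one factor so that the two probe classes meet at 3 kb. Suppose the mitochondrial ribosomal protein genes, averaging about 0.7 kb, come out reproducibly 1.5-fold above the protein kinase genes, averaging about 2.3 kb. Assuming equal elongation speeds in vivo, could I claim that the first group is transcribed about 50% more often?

Dividing by genomic DNA deals with differences in probe amount and hybridizing length, and your uridine adjustment handles unequal incorporation of label. What remains is approximately the density of active polymerases, averaged over each probe. With equal elongation speeds, that can stand for transcription frequency, provided the average means the same thing in short and long genes. Three cultures can establish that a difference is repeatable, but any bias tied to length will repeat too.

Your groups differ more than threefold in length, and run-on signal need not be uniform along a gene. Polymerases can be enriched near the 5′ end, through early pausing or termination, and they move during labeling, so the signal near either boundary depends on what runs into or out of the probe. Equal speeds between genes don't remove these end effects. A few hundred bases make up nearly half of a 0.7 kb ORF, but only a small part of a 2.3 kb one.

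Could that be enough to matter? Suppose, purely for illustration, that both groups produce complete transcripts equally often, but the first 300 bases give three times the signal per base of the remainder. The short genes would average about 1.86 times the downstream level and the long genes about 1.26 times. Their ratio would be 1.47, essentially your whole result. Your rescaling at 3 kb wouldn't help, because it only joins the two probe classes. It leaves any trend below 3 kb intact, and that is where most of these genes lie.

I wouldn't claim 50% more frequent transcription from these data. The true size of the bias is uncertain, and short genes may really be more active, but your design cannot separate the two. Fit signal against ORF length across all genes, separately for each probe class, and rank the categories by their departures from that curve. Since this may remove some real biology as well, describe whatever difference survives as higher run-on signal relative to genes of similar length.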